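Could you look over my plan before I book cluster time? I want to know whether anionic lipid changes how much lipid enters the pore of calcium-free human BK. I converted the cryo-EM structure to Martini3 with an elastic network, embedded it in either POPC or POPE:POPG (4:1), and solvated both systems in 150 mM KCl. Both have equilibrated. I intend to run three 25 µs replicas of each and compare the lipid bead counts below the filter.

Your channel is calcium-free, and its shape is held by an elastic network. Atomistically, this pore usually narrows and loses its water, but the network may keep it wet. Water can suppress lipid entry, and a composition effect seen in the wet pore may vanish in a dry one. Replicas alone won't reveal that, so run each membrane both wet and dry.

For the dry systems, delete the cavity water and apply V = ½k(R − r)² to water beads only, for distances r < R from the cavity centre. Start at R = 1.1 nm and tune R and k until only the cavity stays dry. The sphere is fixed in space, so restrain the backbone at about 1 kJ/mol/nm² in all systems.

Count water, headgroups, tails and distinct lipids, and report the composition difference separately for each condition. Tentatively treat wet as an intermediate and dry as closed. Evidence for this is thin, so compare with atomistic runs at about four heavy atoms per lipid bead. Add pure POPE before crediting charge.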